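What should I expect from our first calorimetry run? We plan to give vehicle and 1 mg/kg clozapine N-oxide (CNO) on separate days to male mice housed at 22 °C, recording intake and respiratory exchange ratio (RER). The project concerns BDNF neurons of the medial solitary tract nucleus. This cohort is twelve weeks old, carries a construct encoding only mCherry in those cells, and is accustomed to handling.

A standard activating dose paired with feeding measurements raises the question of overstimulation, which can slow a whole animal and imitate a specific effect. With hM3Dq in these neurons, 1 mg/kg lowers temperature and expenditure, probably through a torpor-like state. Feeding claims then require titration to around 0.03 mg/kg, with both shown to be spared.

That requires a receptor through which CNO can drive the cells, however, and mCherry is only a fluorescent label. Your mice lack that route.

Expect intake and RER to look much the same on both days. A reproducible difference would point to the drug's own actions, which this kind of cohort exists to detect. Balance the injection order and run it at 1 mg/kg as planned.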